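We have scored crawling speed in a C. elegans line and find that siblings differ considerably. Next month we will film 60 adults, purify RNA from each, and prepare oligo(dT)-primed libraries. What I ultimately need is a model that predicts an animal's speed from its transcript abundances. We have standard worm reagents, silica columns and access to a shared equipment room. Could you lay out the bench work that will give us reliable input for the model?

Most people would first warm each worm in detergent and proteinase K, then perhaps shear the lysate and clean it on a column. Omit that incubation entirely. It can substantially degrade RNA, probably because nucleases remain active during slow lysis. The concentration still looks normal, but the libraries become biased toward 3′ ends, and your model could treat differences in damage as differences in expression. Digesting before milling carries the same risk. Milling intact worms gives about the same yield with essentially intact RNA.

1. Rehearse steps 2 to 6 on triplicate pools of about 30 adults, since the buffer, bead and settings are starting points. Measure yield by fluorometry and integrity by capillary electrophoresis. Look for sharp ribosomal peaks and an RNA Quality Number of 8 or more. For carcasses or low yield, mill longer or use smaller beads. For poor integrity, cut delays and warming.
2. Load each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol, which rapidly inactivates released nucleases.
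3. Wash the filmed worm, add it in minimal liquid, and verify that it arrived.
4. Mill straight away in a TissueLyser at room temperature for 2 minutes at 20–30 Hz. Turn the rack around and repeat.
5. Centrifuge at full speed for 3 minutes and collect the supernatant, which you can store at −80°C.
6. Add one volume of 70% ethanol, purify on an RNeasy column, and elute in the minimum allowed volume.
7. Carry a control pool alongside the individuals, and tell the facility that single worms supply too little RNA for dependable routine quality checks.
8. Examine every animal's cDNA size distribution and gene-body coverage before fitting the model.

Keep that last check, because the evidence for integrity is thin and rests on pools. Single-worm libraries may fall slightly below bulk quality.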